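**Handout: what replicates can't reveal**

When bacteria grow well without an added iron carrier, a hasty reader decides that they need none. But the casamino acids enriching their medium can deliver iron through an unidentified compound. Every replicate flask agrees, because every control receives the same unplanned help. A background shared by all samples escapes repetition.

**Exercise**

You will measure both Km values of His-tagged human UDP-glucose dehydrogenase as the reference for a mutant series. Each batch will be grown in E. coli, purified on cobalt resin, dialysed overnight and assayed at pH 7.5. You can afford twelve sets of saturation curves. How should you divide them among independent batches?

**Solution**

Three batches with four sets each is sensible, provided that they don't all inherit one bias. Here the host, like the supplement, contributes something nobody added. E. coli loads the enzyme with the inhibitor UDP-4-keto-xylose, which dialysis doesn't remove. Batches could agree closely while showing a lag, a roughly doubled Km for UDP-glucose and a far greater inflation for NAD+.

Since the compound travels on the protein, fresh assay buffer is no cure. Wash each batch on the column with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until absorbance at 260 nm settles. After dialysis, boil and spin an aliquot. Count that batch as a replicate only when its supernatant shows almost no nucleotide at 262 nm.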